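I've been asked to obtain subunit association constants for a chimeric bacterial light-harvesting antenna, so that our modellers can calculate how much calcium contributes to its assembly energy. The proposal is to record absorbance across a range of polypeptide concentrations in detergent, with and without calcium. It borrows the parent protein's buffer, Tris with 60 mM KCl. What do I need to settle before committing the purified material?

I need measurable assembly in both series. An absent calcium-free band would give me only a limit, and might tempt the modellers to make calcium compulsory.

That is a real risk. Rhodobacter sphaeroides LH1 with Thermochromatium tepidum tails forms weakly without calcium near 0.02 M ionic strength, yet can show none near 0.06 M, where it still forms with calcium. I should look for that pattern in our pair, however well its parent assembles.

Taking I = ½Σcz² over molar concentrations and charges, the KCl alone supplies 0.06 M. I'll pilot plain 50 mM Tris, pH 8.5, at about 0.014 M. Phosphate is out because it precipitates calcium. Using matched α and β, I'll run duplicates with and without 45 mM NaCl, each with and without 5 mM CaCl₂, and read LH1 after chilling to 4 °C.

For the energy comparison, 15 mM NaCl will balance the CaCl₂ at 0.029 M. I'll commit material to the full titrations only once that calcium-free control gives a measurable band.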